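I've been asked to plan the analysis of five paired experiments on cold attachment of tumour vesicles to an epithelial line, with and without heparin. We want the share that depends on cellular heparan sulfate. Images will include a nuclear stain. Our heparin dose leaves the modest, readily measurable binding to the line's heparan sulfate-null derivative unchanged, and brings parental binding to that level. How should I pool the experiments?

This assigns a share by subtraction, which goes wrong if the blocker also removes something else. Heparin may do that with fibroblast vesicles: it inhibits them, yet heparan sulfate can be a barrier there, with digestion doubling binding or more. Results elsewhere conflict, so each pairing has to be checked.

For ours, the null cells supply that check. Clumping or interference with other receptors should show up in them, and heparin does nothing there. Removing the target and blocking it also agree.

I'll divide fluorescence by nucleus count, average the five log ratios of heparin to control, exponentiate, and report one minus that value as the dependent share.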